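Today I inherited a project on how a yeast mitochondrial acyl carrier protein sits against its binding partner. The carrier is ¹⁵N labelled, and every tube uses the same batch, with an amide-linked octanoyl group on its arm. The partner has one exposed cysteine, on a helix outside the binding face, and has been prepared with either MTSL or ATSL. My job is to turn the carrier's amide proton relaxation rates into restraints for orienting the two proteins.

Most people would start by subtracting the ATSL rates from the MTSL rates, and that is right here. I would switch to ascorbate-reduced MTSL if the tags were on the phosphopantetheine arm, because changing its cargo can trap it in two slowly exchanging states and split the useful peaks. My tags are on the partner's surface, and the arm carries identical cargo throughout. I will match concentrations and buffer, check that the ATSL complex gives single peaks resembling the untagged complex, and do the subtraction residue by residue.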